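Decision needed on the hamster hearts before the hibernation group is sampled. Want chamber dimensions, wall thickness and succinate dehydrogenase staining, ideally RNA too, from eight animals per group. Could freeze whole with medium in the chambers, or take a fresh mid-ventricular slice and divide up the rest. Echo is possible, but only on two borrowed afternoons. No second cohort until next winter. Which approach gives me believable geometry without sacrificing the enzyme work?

I'd take the fresh slice and divide the rest, which protects enzyme activity and RNA, and use echo for chamber dimensions.

- Scan both groups on each afternoon if timing allows, recording body temperature and heart rate, since torpor itself changes filling and handling triggers arousal.
- Arrest hearts in diastole in ice-cold saline with about 50 mM potassium chloride, then weigh them.
- Snap-freeze the apex immediately for RNA.
- Cut a 2 to 3 mm ring at papillary level and photograph it in cold saline with a scale, for wall thickness.
- Freeze that ring unfixed in OCT using chilled isopentane. Cut at 10 µm and stain all groups together.

Without comparable echo, report the ring's cavity as unloaded dimensions. Freeze whole only if chamber volume is the main question, and rehearse on spare hearts either way.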